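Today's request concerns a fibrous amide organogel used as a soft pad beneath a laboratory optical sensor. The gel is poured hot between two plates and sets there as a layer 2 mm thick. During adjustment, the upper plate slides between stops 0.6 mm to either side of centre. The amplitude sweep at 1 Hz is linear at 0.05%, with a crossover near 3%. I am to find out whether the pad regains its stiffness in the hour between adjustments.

I first need to know how much strain the pad sees. Recovery after 100% can badly flatter a fibrillar gel that will be spread into a film, because several hundred percent may wreck a network that merely yields at lower strain. For that use I would test up to about 700%.

Here the stops cap the strain at 0.6 / 2, or 30%, and even a full traverse is only 60%. The gel sets in place, so filling does not shear the fibres either. An ordinary mild test answers the question.

I will set a fresh sample between the rheometer plates and log a steady G′₀ at 0.05% and 1 Hz. Then I will apply 60% for 3 minutes, confirm that G″ exceeds G′, and follow recovery at 0.05% for an hour. Four cycles should reveal any early accumulation of damage, provided I calculate each as 100 × recovered G′ / G′₀ using the first baseline. After checking the sample edge, I will report the values with the strain and times used.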